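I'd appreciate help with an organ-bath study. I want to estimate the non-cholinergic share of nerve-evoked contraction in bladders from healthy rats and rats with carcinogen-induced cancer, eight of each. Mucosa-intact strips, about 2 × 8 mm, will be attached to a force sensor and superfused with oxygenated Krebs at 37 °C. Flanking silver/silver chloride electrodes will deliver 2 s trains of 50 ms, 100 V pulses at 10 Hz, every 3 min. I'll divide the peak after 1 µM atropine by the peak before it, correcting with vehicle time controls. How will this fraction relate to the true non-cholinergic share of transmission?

Let's write down what the ratio assumes: everything in the peak comes from nerves, so whatever survives atropine is non-cholinergic transmission. That depends on the stimulus exciting nerves while sparing muscle.

We normally get that selectivity from pulse width. Nerves fire with pulses of roughly 0.1 to 0.5 ms, whereas smooth muscle, with its much longer membrane time constant, needs longer ones. Our pulses last 50 ms, at least a hundred times as long, and at 10 Hz the current is on for half the train. At 100 V, we should expect substantial direct muscle excitation, which atropine will not block. Vehicle controls correct for drift, but they contain the same direct component.

If we call the cholinergic part C, the non-cholinergic part N and the direct part D, we want N/(C + N) but measure roughly (N + D)/(C + N + D). For illustration, a true share of 50% reads as 75% if the direct contraction equals the neural one. If direct stimulation nearly saturates the muscle, the ratio approaches one whatever the nerves release. Rat bladder does have a large purinergic component, so an inflated value could look believable.

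We also can't count on the error cancelling between groups. Cancer may alter innervation, wall thickness and muscle excitability, so fewer working nerves could masquerade as a shift towards non-cholinergic transmission.

Your fraction will therefore overestimate the true share, probably substantially, and by an amount that may differ between groups. We should check that 50 ms isn't a slip for 50 µs, and otherwise shorten the pulses to about 0.1 to 0.5 ms. Then we choose a voltage at which 1 µM tetrodotoxin essentially abolishes the response in both healthy and cancerous strips, and subtract any small tetrodotoxin-resistant remainder from both peaks before dividing.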